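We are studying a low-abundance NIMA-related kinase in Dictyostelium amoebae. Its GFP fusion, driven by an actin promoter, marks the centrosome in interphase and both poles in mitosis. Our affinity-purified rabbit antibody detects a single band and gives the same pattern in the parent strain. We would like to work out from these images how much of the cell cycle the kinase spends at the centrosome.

A centrosomal spot is the sum of everything that contributes label there. For the fusion, signal equals normal occupancy plus binding driven by excess protein. For the antibody, signal equals normal occupancy plus any cross-reaction. A similarly sized coiled-coil protein could supply that second term without adding a band. This explanation has little direct evidence, so test it on null or depleted cells.

Either extra term can persist all cycle. Both images can therefore agree even when normal occupancy is usually zero, and neither validates the other.

Removing the first extra term requires native expression, and removing the second requires a genetically attached label. It follows that you should knock mNeonGreen into the endogenous gene and confirm replacement by PCR. Any extra brightness must come from a tandem tag, because extra expression brings the first term back.

Check growth, development and mitotic duration against the parent. Then film with red tubulin every 15 seconds, starting before mitosis. Detectable occupancy is the interval from appearance to disappearance, divided by the cycle length.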